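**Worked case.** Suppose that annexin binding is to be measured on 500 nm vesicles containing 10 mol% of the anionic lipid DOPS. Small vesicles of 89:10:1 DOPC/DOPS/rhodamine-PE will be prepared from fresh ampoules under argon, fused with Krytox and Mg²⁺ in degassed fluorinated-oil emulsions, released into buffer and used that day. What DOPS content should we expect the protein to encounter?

Oxidation is the familiar worry with unsaturated lipids, but fresh stocks, argon and same-day use make it a minor one.

Less conspicuous is the transfer of a mixture through a medium that is afterwards discarded. Molecules differ in their affinity for the waste, so they seldom all suffer the same fractional loss. Analysts see this when they precipitate the proteins from plasma: bound steroids can go down with the pellet, leaving a liquid that understates what the blood contained.

Here the oil is the counterpart of the pellet. In the related DOPC/DOPG formulation, DOPC and rhodamine-PE are retained about one third as well as DOPG, probably owing to partitioning into the oil. If DOPS behaved like DOPG, its final share would be 10/(10 + 90/3), or 25%, and we would overestimate how well annexin binds a 10% membrane. That is only a suspicion. Rhodamine-PE is also anionic and is poorly retained, so charge cannot tell us what DOPS will do.

Because droplet fusion and release can change lipid ratios, the content must be measured. Analyse a pilot batch and its starting mix by LC-MS with internal standards. Divide each lipid's final standardised signal by its initial one, and normalise to DOPS. If these retentions are equal, keep the recipe. Otherwise, divide each target fraction by its retention and rescale the results to total 100%. A threefold advantage for DOPS would call for about 3.6% at the start. Retention may itself vary with composition, so prepare mixtures on either side of the estimate, and use the one whose finished vesicles assay closest to 10%.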